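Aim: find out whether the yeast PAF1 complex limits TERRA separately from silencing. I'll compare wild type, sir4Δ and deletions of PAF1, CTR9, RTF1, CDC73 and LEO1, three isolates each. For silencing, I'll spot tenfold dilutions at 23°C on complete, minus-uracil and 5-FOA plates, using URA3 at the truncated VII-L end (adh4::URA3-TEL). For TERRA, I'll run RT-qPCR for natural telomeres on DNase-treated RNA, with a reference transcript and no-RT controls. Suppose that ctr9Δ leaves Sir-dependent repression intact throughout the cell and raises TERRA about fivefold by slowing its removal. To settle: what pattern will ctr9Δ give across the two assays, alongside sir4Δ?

The ctr9Δ strain should look silenced on the plates yet have about five times the wild-type level of TERRA. The sir4Δ strain should lose silencing and also have raised TERRA.

In wild type, URA3 at the telomere is off in some cells and on in others, so there will be growth on both 5-FOA and minus-uracil plates. With Sir repression intact, ctr9Δ will do the same. Its colonies may be smaller, so I'll score each strain against its own growth on complete medium. In sir4Δ, URA3 is expressed throughout the population, giving full growth without uracil and essentially none on 5-FOA.

By RT-qPCR, ctr9Δ will show its fivefold rise because each transcript lasts longer. In sir4Δ, TERRA will rise because transcription is derepressed, most strongly at X-only telomeres and less at Y′ ends. The size of that rise will depend on the primer set.

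Could the truncated reporter mislead me, given that it lacks the X element where natural silencing is centred? It would if ctr9Δ weakened repression at natural ends while sparing the artificial one. Here, though, Sir repression is intact throughout the cell, so there is no such loss for the reporter to miss. TERRA is also measured directly from natural telomeres, and its removal happens after transcription. The missing sequence doesn't change the prediction.

The contrast to expect is therefore high TERRA with 5-FOA resistance in ctr9Δ, and high TERRA with 5-FOA sensitivity in sir4Δ. That pattern fits Ctr9 limiting TERRA separately from silencing.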